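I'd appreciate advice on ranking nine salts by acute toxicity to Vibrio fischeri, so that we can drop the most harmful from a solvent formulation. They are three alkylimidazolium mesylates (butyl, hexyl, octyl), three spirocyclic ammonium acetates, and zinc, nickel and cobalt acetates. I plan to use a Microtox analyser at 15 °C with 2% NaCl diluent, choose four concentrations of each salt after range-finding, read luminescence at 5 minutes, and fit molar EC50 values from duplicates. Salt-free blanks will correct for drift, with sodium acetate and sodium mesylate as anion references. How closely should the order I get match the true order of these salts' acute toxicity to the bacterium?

I'm picturing what a bacterium experiences in the five minutes after each salt arrives. An octylimidazolium cation partitions into its membrane quickly and disturbs the respiration that supports light production, so much of the effect should already show. The hexyl and butyl cations act similarly at higher concentrations, and I'd expect the compact spirocyclic cations to be fairly mild unless they carry greasy substituents.

Zinc, nickel and cobalt give the cell a different experience. They bind to its surface, enter through transporters and progressively interfere with enzymes, all slowed at 15 °C. At five minutes, a cell receiving a damaging dose can still be glowing almost normally. Inhibition by these divalent metals typically keeps deepening through 15 and 30 minutes and beyond. Is that enough to alter the order? I'd roughly expect their EC50 values to fall severalfold, possibly tenfold or more, while those of the organic salts move little. That could easily carry a metal past the hexyl or octyl salt. Blanks cannot correct this, because the delay occurs only in exposed cells.

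I also wonder about the anions, since acetate can affect metabolism and weakly bind metals. At the low concentrations where the metals act, that should be minor, and your sodium references will reveal any contribution at the high doses needed for the mildest salts.

So I'd expect only a partial match. Octyl should correctly come out more toxic than hexyl, and hexyl more than butyl, but the metals will look too safe and may be misordered among themselves, so you could keep a salt you ought to drop. I'd read the same cuvettes at 5, 15 and 30 minutes against time-matched blanks, and do the range-finding at 30 minutes too. Rank on the 30-minute values, extending to 60 minutes if the metal EC50 values are still falling steeply.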